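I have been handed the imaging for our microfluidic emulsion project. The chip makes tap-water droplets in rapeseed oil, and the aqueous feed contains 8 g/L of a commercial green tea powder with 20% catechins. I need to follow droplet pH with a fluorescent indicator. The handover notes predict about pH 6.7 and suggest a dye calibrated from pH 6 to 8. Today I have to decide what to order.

I should put an electrode in the complete feed before ordering any dye. That means dissolving 0.40 g of our powder in 50 mL of the tap water we actually use and reading it beside plain water. The stated concentration already refers to the aqueous phase, so I need no correction for the oil.

The predicted 6.7 makes sense for catechins, with their pKa near 8, but I am also adding 6.4 g/L of other material. Catechins last longer in acid, which gives the manufacturer a motive to include some. A small proportion could overwhelm the bicarbonate and bring the droplets close to pH 4. Making them on a chip does nothing to prevent that, and the suggested calibration would miss them entirely.

I cannot assume that every brand behaves this way, since the evidence is slim. I will check the specification for acidulants, then choose an indicator whose range brackets my reading and calibrate it with extract present. If we later compare oxidation between droplets, I will also need extract-free ones adjusted to the same pH.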